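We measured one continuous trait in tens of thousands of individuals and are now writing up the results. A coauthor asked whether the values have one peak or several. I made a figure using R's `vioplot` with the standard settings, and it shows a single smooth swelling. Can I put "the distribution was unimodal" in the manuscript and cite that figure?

That figure alone is insufficient. Default `vioplot` can smooth away the valley between equal groups roughly 2.5 within-group standard deviations apart, even in samples as large as yours.

Run `diptest::dip.test(x)` on unrounded measurements, treating a small p-value as evidence against unimodality. Replot with `DataVisualizations::MDplot` and a finely binned histogram. If nothing turns up, write "no evidence of multimodality", name the functions, and state the separation they can detect in two-group simulations at your sample size. Even a true single peak does not establish a single population.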